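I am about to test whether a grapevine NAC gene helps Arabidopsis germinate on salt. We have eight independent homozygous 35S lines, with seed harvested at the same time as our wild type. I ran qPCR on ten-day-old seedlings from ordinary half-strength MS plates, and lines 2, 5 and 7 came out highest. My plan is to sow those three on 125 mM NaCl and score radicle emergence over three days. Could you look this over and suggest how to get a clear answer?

Keep all eight lines for now, and choose among them by their expression on salt. Although 35S is called constitutive, stress can change its activity or the stability of the RNA. Your three favorites could lose much of their transcript during the assay, making a protective gene look useless.

1. Sow every line and wild type on 0 and 125 mM NaCl, with at least three independent pools per condition.
2. Harvest at 48–72 hours, inside your scoring window. Salt slows development, so consider also comparing seedlings of the same stage after 24 hours of salt or mock treatment.
3. Using reference genes that hold steady on salt, calculate ΔCt = Ct(transgene) − mean Ct(references).
4. For each line, calculate retention = 2^−(ΔCt on salt − ΔCt in control). A value near one means expression held, while 0.25 means a quarter remains. Judge any fall against the spread among pools.
5. Take the lines with the lowest ΔCt on salt, and report their retention beside their germination.

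If just one line drops, suspect its insertion site and use another. If several drop, suspect the construct and treat any lack of tolerance as inconclusive. In that case, test an unrelated reporter with the same promoter and terminator. If the reporter stays steady, search the grapevine transcript for complementarity to stress-induced Arabidopsis microRNAs, even those with no known NAC targets. Disrupt candidate sites with synonymous changes and make new lines. Then grow native lines, recoded lines and wild type together on both media, checking that the recoded transcript persists and whether germination and likely target genes follow it.

Evidence for this problem is thin, and the microRNA explanation is unproven. Recoding or new insertion sites could alter expression for other reasons, so rebuild only if your own measurements show a drop.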